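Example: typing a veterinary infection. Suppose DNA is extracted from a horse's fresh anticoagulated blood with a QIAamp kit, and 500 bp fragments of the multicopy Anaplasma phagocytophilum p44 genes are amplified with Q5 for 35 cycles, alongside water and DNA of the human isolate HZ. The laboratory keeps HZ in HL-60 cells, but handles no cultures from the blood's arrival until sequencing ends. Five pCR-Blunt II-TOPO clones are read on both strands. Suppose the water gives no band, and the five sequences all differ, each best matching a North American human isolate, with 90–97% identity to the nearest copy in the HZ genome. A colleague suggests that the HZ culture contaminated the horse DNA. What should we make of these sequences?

The telling detail is the 90–97% identity, which means 15–50 differences per fragment from the nearest HZ copy. Contaminating HZ DNA should match its own genome almost exactly, and Q5 would introduce roughly 0.01 errors per fragment over 35 cycles. Recombination between copies could produce an occasional mosaic, but is very unlikely to explain all five clones. The blank water control and the pause in culture work also count against contamination. Five different sequences are just what a multicopy gene family should yield. We can accept them as coming from the horse's own infection, with an A. phagocytophilum strain whose p44 variants resemble those of North American human isolates.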